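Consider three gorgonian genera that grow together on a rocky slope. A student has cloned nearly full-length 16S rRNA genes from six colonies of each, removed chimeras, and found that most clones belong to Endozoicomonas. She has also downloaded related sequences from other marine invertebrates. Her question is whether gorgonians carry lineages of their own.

One Endozoicomonas genome can hold divergent 16S copies, so a pooled tree may split one symbiont into several lineages. Find alignment positions that distinguish copies within complete genomes and recur across strains. Use them to type every clone and every reference, setting ambiguous sequences aside. Analyze one type at a time, allowing for perhaps a third to fall outside the commonest. Then build maximum-likelihood, parsimony, and Bayesian trees. Even after filtering, these can disagree on about two-thirds of splits, so claim host specificity only for clades present in all three.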